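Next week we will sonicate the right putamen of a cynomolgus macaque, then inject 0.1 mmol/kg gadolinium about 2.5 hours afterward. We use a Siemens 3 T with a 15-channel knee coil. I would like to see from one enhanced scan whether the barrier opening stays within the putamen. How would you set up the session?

Most people would reach for MPRAGE, then try FLASH when faint enhancement blends into the anatomy. That calms the background, yet nearby vessels remain bright and can look like spread beyond the putamen.

Plan instead on T1-SPACE, whose T1-weighted 3D variable-flip-angle turbo spin echo readout dims flowing blood as well. Use TR 700 ms, TE approximately 6.4 ms and half-millimeter isotropic voxels, then trace the foci over pre-contrast anatomy.

This has not helped uniformly across labs. Append a gradient echo scan next week to judge for yourself, and follow doubtful spots through adjacent slices to rule out veins.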